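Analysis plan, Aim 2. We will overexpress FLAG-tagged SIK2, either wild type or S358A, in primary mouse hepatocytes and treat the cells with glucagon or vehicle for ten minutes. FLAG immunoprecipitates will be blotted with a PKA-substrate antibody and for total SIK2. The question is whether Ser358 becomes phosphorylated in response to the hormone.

A persisting band in S358A will not be scored as evidence against Ser358. This antibody detects several sites on SIK2 overexpressed in hepatocytes, so the glucagon-induced signal survives single substitutions and disappears when three or four are combined. We will therefore map the responsive sites by mass spectrometry of treated and untreated protein, and blot combined mutants beside wild type and the singles to find a set that removes the induction. Ser358 will be judged on endogenous SIK2, using a site-specific antibody validated against S358A, and reported as responsive if glucagon raises that signal.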